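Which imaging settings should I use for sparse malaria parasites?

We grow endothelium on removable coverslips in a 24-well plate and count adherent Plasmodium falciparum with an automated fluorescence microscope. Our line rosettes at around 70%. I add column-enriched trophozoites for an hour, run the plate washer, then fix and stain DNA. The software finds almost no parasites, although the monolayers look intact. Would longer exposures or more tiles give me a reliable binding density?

Change the preparation first, because the cells are probably gone before imaging. Enriched rosetting parasites aggregate with each other, while unenriched mature ones are probably screened by their red cell partners.

Skip the column and load synchronized rings, which settle onto endothelium before they can rosette. Use 5% parasitemia and 1% hematocrit in endothelial medium containing no heparin. The eight-well slide volume is 500 µL, so scale by well area. Leave them overnight at 37°C in 5% CO₂, and confirm maturation to pigmented trophozoites by smear.

Skip the plate washer as well, since this adhesion is fragile. Gently set each coverslip cell side down on spacers in warm, bicarbonate-free RPMI, pH 7.2, and give unbound cells 30 minutes to fall off. Then fix, stain and image at least ten preset fields, dividing infected cells by imaged area. Glutaraldehyde autofluoresces, so validate your fixation against a glutaraldehyde-fixed Giemsa duplicate.

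Reports from different groups are mixed. Check your format with both starting stages and identically washed binding and nonbinding nonrosetting controls.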